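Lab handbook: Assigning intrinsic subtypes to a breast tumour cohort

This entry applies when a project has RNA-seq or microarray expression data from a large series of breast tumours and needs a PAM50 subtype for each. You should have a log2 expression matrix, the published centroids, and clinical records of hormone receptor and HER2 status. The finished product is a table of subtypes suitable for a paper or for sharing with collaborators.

Always classify twice. Steps 3 to 5 contribute most to reproducibility.

1. **Check the cohort.** It must be uniformly normalised and have a representative receptor mix, because missing subtypes distort the reference.

2. **Make preliminary calls.** Centre on gene medians from a random subset of at least 50–100 tumours, 60% oestrogen receptor positive, and assign every tumour by highest Spearman correlation. Do not stop here. Near ties between centroids are common, so even subsets of several hundred leave about 5% of calls varying between runs.

3. **Average within subtypes.** Calculate each gene's mean log2 expression in each preliminary class across the complete cohort. Including everyone removes most of the dependence on which tumours were drawn.

4. **Average across subtypes without weighting.** For each gene, reference = (sum of the K subtype means) / K. This prevents abundant classes from controlling the baseline. Leave Normal-like out when it has few members or is absent from some runs, as its mean is then unreliable.

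5. **Make final calls.** Subtract this reference from the original log2 values and repeat the assignment. The reference is on the original scale, so it must not be subtracted from centred data.

6. **Test the whole procedure.** Start again from about ten random subsets and measure pairwise agreement, since standard errors of medians do not tell you how many calls will flip. Expect roughly 1% disagreement for RNA-seq. Microarrays may remain less stable, and the evidence for them is thinner. Annotate persistent switchers and close correlations.

7. **Archive the reference with its pipeline details.** It allows classification of single samples and cohorts without receptor data, provided processing matches. Mixing RSEM and FPKM can alter one or two calls in ten.

8. **State the limits.** Reruns share one cohort, so their agreement does not establish biological truth. Published labels depend on their own reference and will not match yours perfectly.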